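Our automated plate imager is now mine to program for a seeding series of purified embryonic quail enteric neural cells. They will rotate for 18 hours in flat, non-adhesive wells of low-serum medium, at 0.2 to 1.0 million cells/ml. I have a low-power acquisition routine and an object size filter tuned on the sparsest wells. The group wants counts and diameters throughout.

Reusing that filter could undercount the crowded wells and overstate their diameters, because dense suspensions should give smaller, disproportionately numerous aggregates that may slip below the cutoff. I will tune detection on the densest wells, starting at 20×, and keep tiny clusters as a separate class. The sparsest wells will set my sizing fields, at 50 divided by aggregates per field, while totals will come from whole-well tiles. Since evidence for the shrinkage is limited, I will try both extremes before locking the routine.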